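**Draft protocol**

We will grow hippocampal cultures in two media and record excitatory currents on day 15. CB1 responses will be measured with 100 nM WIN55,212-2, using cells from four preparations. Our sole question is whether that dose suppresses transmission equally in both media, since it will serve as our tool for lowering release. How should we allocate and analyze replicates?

**Comments**

A strong stimulus can conceal partial damage when there is capacity in reserve, as surplus carrier protein conceals faulty import into yeast peroxisomes. Probably for a similar reason, WIN responses can stay normal despite severe CB1 impairment. Labs' results are mixed, so anyone claiming intact receptors should check with the endocannabinoid 2-AG and the partial agonist THC.

That error requires an inference from WIN to receptor health, and you make none. WIN's own effect is the quantity you need, so a hidden impairment could not change your answer. Proceed with WIN alone.

1. Split each preparation between media, and interleave recordings.
2. Calculate inhibition as 100 × (1 − drug amplitude/baseline amplitude).
3. Average within each preparation and medium, and report the paired difference with its confidence interval.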